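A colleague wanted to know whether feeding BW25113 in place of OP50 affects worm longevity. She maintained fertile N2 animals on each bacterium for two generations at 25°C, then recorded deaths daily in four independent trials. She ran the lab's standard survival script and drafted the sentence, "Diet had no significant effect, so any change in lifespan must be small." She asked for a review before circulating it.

The standard script uses logrank, which can overlook diet effects at 25°C because they fall mostly in early adulthood and are diluted by later deaths. Its p-value sets no upper limit on the lifespan difference, so remove that sentence. Run the early-weighted Wilcoxon test by setting `rho = 1` in R's `survdiff`, stratified by trial. Report both tests, marking Wilcoxon as post hoc, and prespecify it for a confirming trial. Judge whether the change is small from the confidence interval for the difference in Kaplan-Meier mean lifespan.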